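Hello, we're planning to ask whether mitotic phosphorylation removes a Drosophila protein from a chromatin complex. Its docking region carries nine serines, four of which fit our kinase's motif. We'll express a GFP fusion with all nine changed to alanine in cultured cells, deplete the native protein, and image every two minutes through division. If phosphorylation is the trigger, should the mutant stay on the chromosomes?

Your prediction treats changes as cumulative, with each pushing the protein further towards failure. Sometimes, though, the part left untouched is what holds a process back, and altering that as well restores activity. People who display receptor fragments on yeast meet this when a poorly behaved fragment improves on being cut shorter, probably because a residual hydrophobic stretch was making it aggregate.

For you, the residual part would be the five serines outside the motif. They lie in the docking region and could contribute to attachment. With them present, a protein lacking its kinase sites might stay put. With them gone, it might drift off regardless, and your movies would seem to refute a correct hypothesis.

So I can't promise retention. Replacing an entire cluster can abolish the defect of a partial mutant, probably by weakening binding enough to bypass phosphorylation. The evidence is from a single yeast protein, which makes this worth checking in yours. Image the four-site motif mutant and the complementary five-site mutant alongside the nine-site version and wild type from the first session. If the four-site mutant lingers while the full mutant leaves, inhibit the kinase. A protein that bypasses regulation should still come off when wild type no longer does.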